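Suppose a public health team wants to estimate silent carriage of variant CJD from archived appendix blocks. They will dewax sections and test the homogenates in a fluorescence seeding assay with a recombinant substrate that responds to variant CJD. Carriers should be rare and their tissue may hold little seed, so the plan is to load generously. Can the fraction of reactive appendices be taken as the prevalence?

Reactive samples come from carriers and from non-carriers that react anyway. With prevalence p, sensitivity s and false-positive rate f, the expected reactive fraction is

r = ps + (1 − p)f.

When p is tiny, even a small f can supply most of r. Adding tissue to raise s is therefore useful only if f stays very low.

That cannot be assumed. In at least one RT-QuIC assay of embedded human brain, cases amplify at 10⁻² to 10⁻³ tissue, but some negatives do too, and separation is better at 10⁻⁴. Appendix with another substrate needs its own test.

First, remove any part of f that can be removed without lowering s. Transfer between blocks is one possible contributor, so deface each block with a new blade and sample with a second new one. Transferred seed would remain in the homogenate, which means suspect samples need recutting the same way.

Second, measure both terms against dilution. Titrate known positive appendices and dozens of negatives from 10⁻² to 10⁻⁸, matched for processing and any formic acid treatment. Require flat unseeded wells.

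Third, pick the one dilution with the clearest separation. Begin with 10⁻⁴, a 1:1,000 dilution of 10% homogenate. Since dilution can lose weak carriers, consider stronger loading if clean negatives stay flat there and a weak positive amplifies.

Fourth, keep lone wells from deciding the count. A rule to try requires at least two of four wells to rise, with mean maximum fluorescence above the negatives' mean plus five standard deviations at that dilution. After a single rise, add four wells, judge all eight, and recut if it reacts again.

Finally, check these settings on independent positives and dozens of matched negatives. Dozens cannot show that f is smaller than a very rare p. The team should therefore screen at the validated dilution and count a carrier only after a clean recut and confirmation by another method.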